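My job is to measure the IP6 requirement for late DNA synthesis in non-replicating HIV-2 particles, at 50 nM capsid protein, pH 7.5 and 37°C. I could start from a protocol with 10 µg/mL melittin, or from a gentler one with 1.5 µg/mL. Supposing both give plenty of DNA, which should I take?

I'll be subtracting one stabiliser and seeing only whether the process finishes. Anything else that protects the process would make the subtraction look harmless, just as bacteria missing one acid receptor still flee acid using another.

The gentle protocol might leave enough envelope to hold cores together, and I'd report too small a requirement. In HIV-1 at this input, late DNA can form without added IP6 below about 2.5 µg/mL, possibly for that reason. I don't know that HIV-2 follows suit.

Plentiful DNA therefore can't decide this. I'll start from 10 µg/mL and also run 1, 2.5, 5 and 20, all with and without 40 µM IP6. If the difference widens with dose, I'll work where it stops widening, provided that supplemented yield holds up.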